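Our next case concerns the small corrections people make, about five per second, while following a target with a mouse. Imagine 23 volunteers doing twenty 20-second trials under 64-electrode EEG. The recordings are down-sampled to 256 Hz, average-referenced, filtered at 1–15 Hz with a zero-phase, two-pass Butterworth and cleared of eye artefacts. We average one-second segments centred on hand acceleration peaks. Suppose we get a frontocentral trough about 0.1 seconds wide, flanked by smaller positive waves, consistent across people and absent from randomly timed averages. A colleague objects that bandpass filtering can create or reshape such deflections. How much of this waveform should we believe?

The natural reading is that a frontocentral potential accompanies each correction. It recurs across people and vanishes with random timing, so something in the recording is tied to the acceleration peaks.

Could the filter have made it? Random averages cannot rule out distortion of a real event, so we need to compare timescales. A trough 0.1 seconds wide is roughly half a cycle at 5 Hz, comfortably inside our 1–15 Hz band, where the Butterworth response is nearly flat. Running it in both directions cancels phase delay. The upper cutoff smooths features over a few tens of milliseconds, which blurs the onset but leaves a trough this broad largely intact. The lower cutoff adds shallow positive shoulders, roughly a tenth of the trough's depth, spread over several hundred milliseconds. These can contribute to the flanks, but they arise only because there is a trough to filter.

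We also expect some flanking structure without any filter. At five corrections per second, neighbouring events fall about 0.2 seconds to either side, and their responses overlap in the average. We therefore need not assign each small positive wave its own brain process.

We should believe the trough, including its frontocentral location, peak timing and approximate width. The filter's effects are too modest to overturn the finding of a potential locked to the hand's corrections.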